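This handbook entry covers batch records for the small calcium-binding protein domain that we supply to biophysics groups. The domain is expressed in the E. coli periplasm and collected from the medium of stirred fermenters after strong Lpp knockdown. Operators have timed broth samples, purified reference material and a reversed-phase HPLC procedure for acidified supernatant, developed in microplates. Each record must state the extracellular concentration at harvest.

Cells strongly depleted of Lpp shed outer membrane vesicles, and product inside them may be discarded with the acid precipitate. HPLC can then miss nearly all of it, despite good spikes and microplate results. Enclosure is inferred from one fusion peptide, so check this domain as follows.

1. Pellet the cells and keep the supernatant untreated, because acid precipitation, filtration and ultracentrifugation may remove vesicles.
2. Heat it in SDS sample buffer, which dissolves membranes and frees their contents.
3. Run several dilutions on a Tricine gel, which resolves small proteins. Include a reference dilution series for calibration and a preinduction sample to expose comigrating host proteins.
4. Stain with Coomassie and measure only intact bands within the standards' linear range, since fragments and saturated bands distort the estimate.
5. Divide band micrograms by microliters of original supernatant loaded to obtain g/L. Record this value, noting that purification may recover less.
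6. Assay early, middle and late fermenter samples by HPLC too. Switch only if both methods agree within replicate error throughout, because only real samples test extraction.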